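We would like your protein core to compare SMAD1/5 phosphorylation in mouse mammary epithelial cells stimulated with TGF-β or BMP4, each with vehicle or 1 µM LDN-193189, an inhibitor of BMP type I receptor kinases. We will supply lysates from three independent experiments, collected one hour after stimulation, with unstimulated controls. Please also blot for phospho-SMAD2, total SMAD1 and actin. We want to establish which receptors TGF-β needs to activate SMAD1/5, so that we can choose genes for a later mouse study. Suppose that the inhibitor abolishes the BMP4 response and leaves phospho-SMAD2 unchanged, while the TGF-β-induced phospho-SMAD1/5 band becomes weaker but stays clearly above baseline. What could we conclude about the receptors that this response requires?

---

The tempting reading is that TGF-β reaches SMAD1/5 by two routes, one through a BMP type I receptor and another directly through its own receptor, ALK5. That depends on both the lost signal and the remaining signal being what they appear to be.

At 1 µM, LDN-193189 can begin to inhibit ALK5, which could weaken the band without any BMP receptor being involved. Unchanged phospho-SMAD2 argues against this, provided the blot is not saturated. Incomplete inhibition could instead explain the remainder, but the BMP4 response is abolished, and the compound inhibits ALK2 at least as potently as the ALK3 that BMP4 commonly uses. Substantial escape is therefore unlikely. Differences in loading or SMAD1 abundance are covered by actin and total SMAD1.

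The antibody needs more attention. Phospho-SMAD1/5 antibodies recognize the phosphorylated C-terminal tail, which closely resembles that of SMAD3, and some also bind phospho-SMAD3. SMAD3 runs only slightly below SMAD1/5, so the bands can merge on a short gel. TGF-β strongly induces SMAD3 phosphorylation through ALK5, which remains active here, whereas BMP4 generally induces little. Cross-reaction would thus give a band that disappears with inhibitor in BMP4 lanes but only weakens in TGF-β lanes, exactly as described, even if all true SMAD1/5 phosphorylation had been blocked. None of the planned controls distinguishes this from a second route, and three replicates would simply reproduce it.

Suppose, though, that the band is entirely genuine. Would it then show a route that needs no BMP receptor? Your purpose is to choose genes, and deleting a gene removes a protein, whereas LDN-193189 only stops its kinase from working. An inhibited receptor still sits in the membrane and may still bind its partners. It could, for example, hold SMAD1/5 where active ALK5 can phosphorylate it inefficiently. That mechanism is only a possibility, but it would give a weakened band with the drug and no band after deletion. The BMP4 control cannot exclude it, because that response has no active ALK5 to fall back on.

You could conclude with reasonable confidence that an LDN-sensitive kinase contributes, but not that any of the response bypasses BMP type I receptors. Before choosing mouse genes, knock out Tgfbr1, Acvr1 and Bmpr1a in these cells, including the last two together, and repeat the stimulation. Run the gel long enough to separate SMAD3 from SMAD1/5, so that any surviving signal can be identified.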